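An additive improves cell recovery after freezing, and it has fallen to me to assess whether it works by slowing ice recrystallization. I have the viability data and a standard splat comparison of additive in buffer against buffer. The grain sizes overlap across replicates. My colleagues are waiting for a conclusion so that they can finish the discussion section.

What we actually freeze includes cells, and their presence might make this additive inhibitory. I therefore need four samples, run together in independent triplicate: buffer and washed cells, each with and without the protective dose. Both cell samples must be at our working density. Using mean largest grain size, G, I will ask whether G(additive + cells)/G(cells) is clearly smaller than both one and G(additive)/G(buffer). If so, inhibition may contribute to protection. Such effects are little documented, but I cannot fairly dismiss the mechanism until I have tested the whole mixture.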